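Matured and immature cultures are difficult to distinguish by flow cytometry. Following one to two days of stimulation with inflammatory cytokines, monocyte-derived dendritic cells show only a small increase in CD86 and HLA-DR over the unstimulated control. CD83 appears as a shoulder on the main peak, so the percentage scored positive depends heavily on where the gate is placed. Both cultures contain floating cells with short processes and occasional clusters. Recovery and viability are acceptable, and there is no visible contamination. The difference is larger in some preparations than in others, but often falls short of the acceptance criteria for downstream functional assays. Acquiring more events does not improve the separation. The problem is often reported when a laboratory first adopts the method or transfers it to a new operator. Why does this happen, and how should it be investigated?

The most likely cause is that the unstimulated control has already partly matured. Immature dendritic cells respond to vigorous pipetting, replating and trace endotoxin, which fits a problem that follows new operators or laboratories. They also normally express CD86 and HLA-DR, so a raised baseline leaves little room for an increase. Floating cells with short processes do not distinguish the two states.

The next possibility is a weak stimulus, either TNF-α alone or cytokines damaged by storage. IL-4 left in the medium can also blunt the response to TNF-α alone. Less often, differentiation is incomplete because GM-CSF or IL-4 has run low.

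To separate these, stain cells on day five or six, then compare undisturbed wells, wells harvested and replated as usual, wells given the usual cytokines, and wells given LPS (100 ng/mL) plus IFN-γ (20 ng/mL). Seed them separately on day zero, and measure CD83, CD86, CD80, HLA-DR, CD14 and CD209 after 24 to 48 hours of treatment. Good immature cells are CD209 positive and CD14 low, usually with under about 10% expressing CD83.

If replating alone raises CD83 and CD86, feed by gentle half-medium changes and add stimuli directly to the original wells. This leaves IL-4 behind, so when TNF-α is the only stimulus, try two or three gentle washes followed by GM-CSF and TNF-α, with and without IL-4, alongside an equally washed unstimulated control. If undisturbed cells are already activated, try low-endotoxin serum and fresh reagents, and review the monocyte isolation. If the baseline is low and only LPS with IFN-γ works, use fresh aliquots of TNF-α (20 ng/mL), IL-1β (10 ng/mL), IL-6 (1,000 U/mL) and PGE2 (1 µg/mL). Persistent CD14 with low CD209 calls for fresh GM-CSF and IL-4, typically 50 ng/mL each, replenished every two to three days during differentiation.

If CD80 and CD86 rise clearly but CD83 remains a shoulder, titrate a brighter CD83 conjugate, block Fc receptors and exclude dead cells. These cells are autofluorescent, so set gates with a fluorescence-minus-one control for each condition and report median fluorescence alongside percentages. Should the cause remain unclear, have the new operator and an experienced one process the same donor's monocytes side by side with shared reagents.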